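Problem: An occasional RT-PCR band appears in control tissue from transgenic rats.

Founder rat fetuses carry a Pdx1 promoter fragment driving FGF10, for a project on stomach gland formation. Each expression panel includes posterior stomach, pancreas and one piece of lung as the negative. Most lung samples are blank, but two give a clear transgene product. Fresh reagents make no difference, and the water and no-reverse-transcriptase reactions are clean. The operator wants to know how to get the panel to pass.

Likely cause: The lung may really express the transgene. In mice, early lung has faint Pdx1 activity that normally disappears. FGF10 seems to maintain and expand those cells, so expression persists and the secreted protein reshapes the surrounding tissue. With this combination, expect lung malformation in around half of mouse founders. Discarding the bands as integration effects could therefore hide a property of the construct.

Remedy:

1. List the organs that share the stomach's foregut origin and respond to FGF10, judging by receptor expression and knockout phenotypes. Lung qualifies, so move it into the test panel.
2. Stain those organs for PDX1 in wild-type rats at bud stages, with exposures long enough to show weak signal. A blank result near term does not clear an organ.
3. Collect founders before birth, since affected pups may die at delivery. Keep every candidate organ from each, and inspect lungs for oversized lobes and widely spaced terminal branches.
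4. Give every lobe its own tube or block. This change matters most, because only one lobe may be affected and your blank pieces may have missed it.
5. Establish local production by transgene-specific RT-PCR and in situ hybridization at several depths. Sources can be tiny, and protein staining alone cannot locate them because FGF10 spreads.
6. Take negatives from nontransgenic littermates. A normal-looking transgenic lobe may have been exposed earlier.

Verification: Count affected independent founders, since recurrence in lung points to the construct. The chance of seeing at least one among n founders is 1 − (1 − p)^n, about 97% for five if the frequency p is one half. Co-stain for FGF10 and PDX1, whose late persistence would support maintenance of early cells.

Limits: The mechanism is inferred from staining, and repressor elements missing from the fragment could contribute. In rats, both the effect and its frequency need testing.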